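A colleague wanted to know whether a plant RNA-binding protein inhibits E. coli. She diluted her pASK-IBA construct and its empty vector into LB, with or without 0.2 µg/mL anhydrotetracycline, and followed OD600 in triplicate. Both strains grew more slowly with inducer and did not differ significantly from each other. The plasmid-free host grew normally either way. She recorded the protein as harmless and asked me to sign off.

I cannot approve that conclusion yet, because her reference strain was itself inhibited. Adding anhydrotetracycline to a freshly diluted culture can impair cells carrying the vector alone, which may conceal what the insert does. The healthy plasmid-free host offers no reassurance, since this effect requires the plasmid. She had the right control, but the timing needs to change.

I recommended growing three independent cultures of each strain from OD600 0.05 to 0.5 before adding anything. She should then halve each, give the halves her usual dose or solvent, and measure half-hourly for four hours, diluting dense samples. At two hours, she should calculate D = log2(final OD / OD at induction), followed by ΔD = D(induced) − D(uninduced). A more negative ΔD for the construct than for the vector indicates inhibition.

This timing has limited backing, so she must verify that the vector halves now grow alike. Otherwise, she should reduce or delay the dose and check that protein is still made. Even a clean negative could miss a slow effect.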